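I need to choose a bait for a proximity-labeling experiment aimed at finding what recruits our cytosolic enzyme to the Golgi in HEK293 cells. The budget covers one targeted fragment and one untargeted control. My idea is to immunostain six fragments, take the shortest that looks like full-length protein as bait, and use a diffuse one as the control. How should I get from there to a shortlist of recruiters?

Most people would pick straight from the stains, but both picks could be wrong. Processing can disguise a large targeting loss, as with truncated GBF1 in Triton-permeabilized HeLa cells, or erase real targeting. Labs' results are mixed, so check your fragments live first.

Express fluorescent versions at comparable, near-endogenous levels, mark the Golgi separately, and calculate its fraction of total background-subtracted cell fluorescence. Choose a bait scoring like full-length protein and a control scoring like free fluorescent protein. Then shortlist the proteins reproducibly enriched by that bait over that control.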